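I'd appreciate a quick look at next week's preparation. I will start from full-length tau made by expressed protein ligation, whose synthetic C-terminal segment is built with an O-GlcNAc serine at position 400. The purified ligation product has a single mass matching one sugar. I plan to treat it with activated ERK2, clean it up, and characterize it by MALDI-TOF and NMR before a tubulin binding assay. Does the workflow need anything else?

Your routine cleanup is enough. Extra planning is needed when O-GlcNAc transferase supplies the sugar, because it modifies tau incompletely. That mixture can be enriched on C8 before phosphorylation, whereas afterward, on limited evidence, MALDI-TOF reveals no enrichment.

Your sugar comes with the synthetic segment, so every full-length molecule already has it. There is no unglycosylated population to remove, and selecting or recycling fractions would only cost you protein.

Incubate the tau at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C. Heat, centrifuge, desalt and lyophilize. Take a matching sugar-free protein through the same treatment as your binding control.

By MALDI-TOF, subtract each protein's starting mass from its final average mass and divide by 80 Da to estimate the phosphate count. Use NMR for the sites that matter to your assay. S400 cannot be phosphorylated in the ligated protein, since the sugar occupies it, but near-saturating ERK2 phosphorylates nearby S404 completely with or without that sugar. Go ahead with the preparation as you describe it.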